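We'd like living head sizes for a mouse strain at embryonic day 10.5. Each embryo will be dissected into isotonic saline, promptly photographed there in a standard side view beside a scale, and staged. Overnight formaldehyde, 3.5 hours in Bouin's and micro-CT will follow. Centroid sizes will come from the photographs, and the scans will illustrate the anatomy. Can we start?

A size study that includes preservation raises the possibility that soft tissue will contract before anyone measures it, leaving every value low. That requires the chemicals to reach the specimen first. Your numbers come from pictures taken beforehand, which no later treatment can change.

Had you used the scans, Bouin's could have cost you 26–27% of linear size, requiring division by roughly 0.735. Even formaldehyde–glutaraldehyde, at 2–8%, doesn't assure shape in air. Those figures aren't consistent across labs, so test them locally should you ever measure fixed heads. For the present job, go ahead, and take centroid size directly from the photographs with no shrinkage factor.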